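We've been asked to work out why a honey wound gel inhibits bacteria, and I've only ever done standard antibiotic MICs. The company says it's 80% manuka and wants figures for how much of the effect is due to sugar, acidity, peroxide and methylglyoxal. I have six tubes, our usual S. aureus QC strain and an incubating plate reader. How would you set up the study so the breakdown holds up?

I'd adapt your MIC method to remove each factor from the gel, then rebuild the activity in artificial honey. Tell the company now that the factors interact, so you can give a fold change for each, but not percentages that add to 100.

First ask for the ingredients, the honey-free base and the source honey, because the other 20% may be active. Have the gel's methylglyoxal (MGO) measured by HPLC, along with its sugars. Use one tube for piloting and three for independent runs, keeping two spare.

Weigh out fresh gel and test about 1 to 40% w/v in closely spaced steps in cation-adjusted Mueller-Hinton broth, with 5 × 10^5 CFU/mL. Read OD600 every 15 minutes for 24 hours at 37°C, with uninoculated blanks at each concentration. Make the 20-hour MIC your main endpoint and use growth delay to show smaller effects, since lower doses of manuka mainly lengthen the lag. If the gel is too cloudy, use viable counts.

For removal, compare untreated gel with gel adjusted to the broth's pH, gel with fresh, filtered catalase, gel with MGO removed, and all three treatments together. Glyoxalase I with reduced glutathione is the more specific way to remove MGO. Aminoguanidine is cheaper, but can affect growth itself. Either way, include reagent-only controls and show that the treatment rescues growth in pure MGO, just as catalase should in peroxide. Try catalase at about 1,000 U/mL in the pilot, then use the least that clears a peroxide spike in diluted gel.

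For rebuilding, start with sugars matched to the gel (honey is roughly 40% fructose, 33% glucose and 18% water, plus minor sugars), including the base if available. Add gluconic acid to match the pH measured in the wells, MGO at the measured level, and then both. Add peroxide only if you detect it in diluted gel, as manuka usually makes little.

Run the sugar plus MGO mixture with and without catalase too. Catalase can shorten the delay caused by MGO alone, which would inflate your peroxide figure. The cause is unsettled and there's no standard correction, so claim a peroxide contribution only if catalase rescues growth more in the gel than in this mixture, beyond replicate error.

Keep comparisons on the same plate, repeat on three days, and report MIC ratios with their ranges. I'd expect MGO and sugar to dominate, with acidity understated because broth buffers it. The breakdown holds up if removal and rebuilding agree, and any activity left over should be reported as unexplained.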